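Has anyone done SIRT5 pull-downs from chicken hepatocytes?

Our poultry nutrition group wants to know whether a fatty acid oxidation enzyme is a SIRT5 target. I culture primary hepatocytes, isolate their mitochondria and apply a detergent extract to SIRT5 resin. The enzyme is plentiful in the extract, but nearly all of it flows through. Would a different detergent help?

Your extraction already works. The enzyme may instead have lost its acyl groups inside the hepatocytes, making it a poor ligand for SIRT5, and changing buffers cannot replace them. Add 10 mM nicotinamide to the culture medium 24 hours before isolating mitochondria. Process vehicle-treated cultures in parallel, include tag-only resin, and judge each eluate against its own input. These conditions are only a starting guess for bird cells, so monitor survival and the enzyme's acylation. Nicotinamide blocks several sirtuins, so follow any gain in binding with a SIRT5 deacylation assay.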